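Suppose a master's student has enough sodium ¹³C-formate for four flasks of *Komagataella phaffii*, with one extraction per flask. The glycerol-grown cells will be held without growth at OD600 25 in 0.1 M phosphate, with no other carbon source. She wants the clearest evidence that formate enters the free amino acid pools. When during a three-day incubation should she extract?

Consider a well-mixed pool of constant size P, with throughput v. If incoming carbon has enrichment u, the pool's enrichment E obeys

dE/dt = (v/P)(u − E).

Starting from an unlabelled pool with constant u, E only rises. That is the reasoning behind waiting as long as possible. But E falls whenever u drops below it, so time alone guarantees nothing.

In these cultures, enrichment does rise and fall, and E(72 h) < E(24 h) despite top-ups. Unlabelled carbon released by starving cells might lower u, but that explanation is untested. The choice follows from the inequality alone: the later extract understates assimilation.

The equation also applies to each pool separately, so one metabolite cannot vouch for another. Methionine stays labelled during the decline, and any later harvest must be judged on serine, glycine and aspartate.

She should therefore start at 30 mM formate, with unlabelled controls alongside. Measuring the remainder and restoring 30 mM at 7, 17 and 22 hours is one workable way to feed. She should extract all four flasks at 24 hours.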